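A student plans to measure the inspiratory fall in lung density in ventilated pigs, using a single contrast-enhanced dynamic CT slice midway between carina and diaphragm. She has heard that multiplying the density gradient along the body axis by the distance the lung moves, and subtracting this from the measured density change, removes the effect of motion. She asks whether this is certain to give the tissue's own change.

**1. Are the gradient and the movement real?**

Yes. In this preparation, density rises cranially by around 3 HU per millimetre, and about a third of the slice shifts more than 5 mm caudally between breath holds. Motion therefore probably hides some of the inspiratory fall. Results are not uniform from lab to lab, so she should test her own animals.

**2. Is the subtraction certain to work?**

No. It is plausible, but its accuracy has not been demonstrated. Displacement during tidal breathing may also differ from displacement between holds.

**3. What should she measure and report?**

In a few pigs, she should scan her slice and one on each side, all 5 mm thick, simultaneously during ventilation. With her standard contrast and segmentation, she should compare mean densities by breath phase and injury group, and follow a landmark. A flat profile points to little motion bias, whereas density declining cranially may magnify the fall. She should report the fixed-plane fall without the subtraction, adding that it is probably conservative only if she confirms both a cranial rise and caudal movement.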